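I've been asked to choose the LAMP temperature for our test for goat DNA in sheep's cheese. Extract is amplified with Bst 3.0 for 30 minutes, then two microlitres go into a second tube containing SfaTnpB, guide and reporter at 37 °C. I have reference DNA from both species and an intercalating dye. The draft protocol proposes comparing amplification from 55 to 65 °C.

Does the nuclease constrain my choice? It would if it shared the heated reaction. Then I'd scan below the normal LAMP range, sacrificing yield to preserve cleavage, since a little amplicon gives plenty of signal. But here SfaTnpB meets the product afterwards, at 37 °C, and never experiences the amplification temperature.

The proposed range is therefore fine. I'll run it with the dye, pick the temperature that amplifies dilute goat DNA fastest and most consistently while sheep DNA and blanks stay negative, and confirm with the normal reporter step.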